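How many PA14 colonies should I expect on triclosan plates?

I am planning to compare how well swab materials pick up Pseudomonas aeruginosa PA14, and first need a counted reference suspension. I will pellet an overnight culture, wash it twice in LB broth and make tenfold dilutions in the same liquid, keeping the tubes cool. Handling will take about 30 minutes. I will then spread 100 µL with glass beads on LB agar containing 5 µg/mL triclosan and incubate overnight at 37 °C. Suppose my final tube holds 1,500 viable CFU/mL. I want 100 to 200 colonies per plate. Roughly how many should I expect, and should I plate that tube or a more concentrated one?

Start with what lands on the plate. A 100 µL sample is one tenth of a milliliter, so a tube holding 1,500 CFU/mL delivers about 150 colony-forming units. You will see that many colonies only if those cells survive the handling and then grow on this particular agar.

Triclosan is the obvious thing to question, because 5 µg/mL stops many bacteria. It blocks FabI, an enzyme used to make fatty acids. Pseudomonas aeruginosa, however, also has FabV, which does the same job and is insensitive to triclosan, and it has pumps that expel the compound. This resistance belongs to the whole population, so you are not relying on rare mutants. Your concentration is also well below the roughly 25 µg/mL used in standard agar for isolating this species.

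Next, consider whether the preparation could weaken the cells, since injured bacteria sometimes fail on selective plates they would normally tolerate. Washing and diluting in LB avoids osmotic shock and starvation, and glass beads spread cells gently. LB could allow growth, but cells from an overnight culture need time to restart, and 30 minutes in cool tubes gives them little opportunity. Any cells lost while pouring off the washes are already accounted for, because your figure describes the final tube. The same is true of small clumps, each of which counts as one colony-forming unit.

That leaves ordinary sampling variation. For an average of 150, the standard deviation is about 12, so most plates should fall between 125 and 175, with pipetting adding a little scatter. A tube ten times stronger would give about 1,500 colonies, far too crowded to count.

Expect about 150 colonies per plate, and spread 100 µL from the 1,500 CFU/mL tube as planned. I am confident that neither this triclosan concentration nor your handling calls for a more concentrated suspension.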